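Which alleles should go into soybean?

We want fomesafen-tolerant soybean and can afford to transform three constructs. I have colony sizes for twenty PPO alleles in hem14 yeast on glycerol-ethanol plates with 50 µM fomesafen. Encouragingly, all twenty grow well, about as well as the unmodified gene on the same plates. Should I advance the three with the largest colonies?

Don't choose yet. Your unmodified gene also supports growth, so these plates show no resistance. Fomesafen inhibits PPO strongly but may not stop yeast even at 500 µM.

Titrate the unmodified strain in twofold steps into the hundreds of micromolar at pH 3 and pH 6, with matching solvent controls. Yeast can need hundreds of times the enzyme IC50, and the better pH depends on the herbicide: saflufenacil favors 3, while carfentrazone favors 6. Rescreen only where that strain barely grows. If no condition achieves this, select your constructs using enzyme assays.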